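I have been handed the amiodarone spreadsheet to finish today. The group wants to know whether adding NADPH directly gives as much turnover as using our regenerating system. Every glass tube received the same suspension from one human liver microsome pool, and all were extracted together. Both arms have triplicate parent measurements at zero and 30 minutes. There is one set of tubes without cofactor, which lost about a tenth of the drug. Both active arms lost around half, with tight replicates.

Ordinarily I would subtract the one control from both arms, and the weakness of that is its assumption of equal background loss. With something as greasy as amiodarone, different microsome preparations can give recoveries tens of percentage points apart, despite glassware and matched protein. A control taken from another preparation could manufacture all the turnover, and I would have no estimate to offer.

Is anything being borrowed across preparations here? No, because one suspension went into every tube. Only the cofactor supply changes, so the control already belongs to the microsomes in both arms. Its loss is also small next to the loss with cofactor, and the replicates agree.

I will go ahead with the ordinary subtraction. For each arm, I take the parent left without cofactor, subtract the parent left with cofactor, divide by starting parent and multiply by 100. That comes to roughly 40% in each. I will report the exact values with their scatter as depletion over 30 minutes. No extra incubations are needed.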